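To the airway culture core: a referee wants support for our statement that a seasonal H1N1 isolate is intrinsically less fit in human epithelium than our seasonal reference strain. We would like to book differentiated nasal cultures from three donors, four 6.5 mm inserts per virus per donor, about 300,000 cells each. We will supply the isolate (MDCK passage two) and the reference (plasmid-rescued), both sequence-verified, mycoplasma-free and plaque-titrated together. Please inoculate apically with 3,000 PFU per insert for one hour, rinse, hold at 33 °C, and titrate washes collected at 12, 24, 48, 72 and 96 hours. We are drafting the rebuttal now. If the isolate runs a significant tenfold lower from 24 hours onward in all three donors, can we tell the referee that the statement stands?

A wash titer tells you how much plaque-forming virus came out of a culture, which depends on the viral genotype and on everything else in the inoculum. Mycoplasma and a wrong sequence are excluded, titrating together removes assay drift, and 33 °C suits nasal cells. A consistent tenfold gap in three donors is unlikely to be a donor quirk, and leftover inoculum would not sustain it through 96 hours.

Matching PFU, however, does not match the particles that cannot form plaques. Your stocks have different histories, and an isolate grown in MDCK cells can carry defective genomes that a freshly rescued virus largely lacks. Two passages limit that risk without excluding it, particularly if the inocula were concentrated, and a correct consensus sequence can conceal internal deletions.

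Does the low dose dispose of this? At 3,000 PFU on 300,000 cells, the multiplicity is 0.01, so direct interference by coinfection should initially be uncommon. But at a typical ten to a hundred particles per PFU, you are adding 0.1 to 1 particle per cell, and defective genomes can be amplified as infection spreads locally. They can also provoke interferon, which protects neighboring cells without any need to coinfect them. That could depress titers from 24 hours onward, and it would repeat in every donor because all receive the same stock. I have no evidence that your stock has this problem, but these curves could not distinguish it from the intrinsic difference you are claiming.

So book the cultures, but do not promise the referee that conclusion from these two stocks alone. Include an independent isolate stock, regrown at limiting dilution and confirmed to have the same sequence, alongside reference grown the same way. If the tenfold gap persists with that pair, I would be confident in saying the statement stands for nasal epithelium.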